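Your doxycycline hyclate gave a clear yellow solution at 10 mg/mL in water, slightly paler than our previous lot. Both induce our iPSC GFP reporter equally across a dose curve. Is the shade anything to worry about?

No, the shade is nothing to worry about. Doxycycline hyclate normally gives a clear yellow solution in water, and the depth of colour varies a little between lots. Your matching dose curves are the evidence that counts, because a meaningful difference in potency would show up at the doses below saturation. Use the new lot at your usual concentration.

To keep it performing that way, pass the stock through a 0.22 µm filter if you haven't already, and store small aliquots at −20°C, protected from light. Keep a thawed aliquot in the fridge and use it within about a week. A 1 mg/mL working stock makes small volumes easier to pipette, since 1 µL per mL of medium gives 1 µg/mL. Make that dilution in water, as concentrated doxycycline can precipitate in PBS. During inductions, replace it at least every 48 hours, which daily iPSC feeding already covers.

The changes that would justify making a fresh stock are darkening towards brown, cloudiness or a precipitate that remains after thawing and mixing, or a drop in reporter induction. Record the lot number with this dose curve so that you have a baseline for the next purchase, and carry on with your experiments.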